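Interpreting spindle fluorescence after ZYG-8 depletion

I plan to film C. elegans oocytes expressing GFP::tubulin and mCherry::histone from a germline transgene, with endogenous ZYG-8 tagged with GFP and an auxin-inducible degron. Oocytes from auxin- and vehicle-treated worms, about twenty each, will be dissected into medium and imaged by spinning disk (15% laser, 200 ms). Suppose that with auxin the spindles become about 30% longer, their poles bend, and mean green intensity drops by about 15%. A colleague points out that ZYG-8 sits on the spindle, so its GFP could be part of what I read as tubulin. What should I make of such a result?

Your colleague is right that both GFPs end up in the same pixels, and that auxin removes one of them. The question is how much light each supplies. To explain the whole drop, ZYG-8 would have to provide about 15% of the control spindle signal, or roughly one GFP for every six on tubulin. Tubulin is the spindle's bulk material, whereas ZYG-8 is a regulatory kinase expressed from its own locus and likely to occupy only a small fraction of lattice sites. Even allowing for only some tubulin being tagged, my rough expectation is a few percent of the signal at most, unless your transgene is unusually dim. Losing that contribution would also not make a tubulin-labelled spindle longer or bend its poles.

The other step to follow is the conversion of photons into a mean, which divides the signal by the area you outline. If the spindle lengthens by 30% at constant width, the same fluorescence spread over it gives a mean about 23% lower. Your 15% drop would then correspond to about 10% more total signal, since 1.30 × 0.85 is about 1.1. Changes in width or bending out of the focal plane would alter that estimate, but spreading alone is easily large enough to account for the dimming.

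I would read the result as a real effect of ZYG-8 depletion on spindle length and pole shape, with the lower mean most likely reflecting somewhat less densely packed microtubules. It does not show that total polymer has fallen, for which you would need background-subtracted intensity summed through the whole spindle at matched stages. The ZYG-8 tag is unlikely to change this reading. If you want to put a number on it for your colleague, image the tagged ZYG-8 strain without GFP::tubulin at the same 15% laser and 200 ms.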